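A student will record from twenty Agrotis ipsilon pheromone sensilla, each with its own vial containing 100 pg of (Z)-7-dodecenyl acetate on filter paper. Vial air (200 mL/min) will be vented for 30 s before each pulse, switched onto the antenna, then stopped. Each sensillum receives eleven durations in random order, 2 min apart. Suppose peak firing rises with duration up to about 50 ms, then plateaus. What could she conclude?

I wonder first whether 100 pg will last. Filter-paper sources rely on the compound being retained and released slowly, which suits long-chain moth pheromones like this acetate far better than small volatile odorants. Eleven ventings total 5.5 minutes, or about 1.1 L of air per vial. Since release at low loading scales roughly with the amount remaining, a tiny load need not lose a larger fraction. I would expect modest drift at most. More decisively, each sensillum gets its own vial and a random order, so depletion would add scatter across durations without creating a bend at 50 ms.

I also wonder what the rising part means. Briefer pulses deliver fewer molecules, and the very shortest may not reach full concentration, so 50 ms need not be a purely neuronal integration time. That limits the mechanistic interpretation but leaves the measured relationship intact.

I think she can conclude that, at this dose and with this delivery, peak firing grows with pulse duration up to about 50 ms and carries little information about duration beyond that. Longer pulses could still be distinguished by response length or spike count, and depletion is not a credible explanation for the plateau.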